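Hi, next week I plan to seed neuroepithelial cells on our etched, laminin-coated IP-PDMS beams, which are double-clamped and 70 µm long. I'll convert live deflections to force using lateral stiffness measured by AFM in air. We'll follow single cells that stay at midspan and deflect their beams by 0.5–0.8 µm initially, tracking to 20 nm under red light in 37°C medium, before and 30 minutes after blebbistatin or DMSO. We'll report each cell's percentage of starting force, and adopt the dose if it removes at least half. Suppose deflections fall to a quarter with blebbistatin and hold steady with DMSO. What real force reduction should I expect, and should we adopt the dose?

If force is proportional to deflection, a quarter of the deflection means a 75% reduction. For the true reduction to be less than half, the beam's effective stiffness would have to be more than twice as high at the second reading as at the first, or our displacements would have to be badly wrong. Let's see whether we can make either happen.

Stiffness measured in air may well differ from stiffness in warm medium. However, we compare each cell with itself, on the same beam in the same medium, so that factor cancels, along with any fixed effect of etching or laminin. A cell moving toward a clamp would meet a much stiffer beam and could mimic relaxation, but ours stay at midspan. Progressive stiffening or drift should also appear with DMSO, where deflections hold steady.

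Nonlinearity would not cancel. A double-clamped beam stretches as it bends, which matters once deflection approaches its width. We haven't specified that width, but stretching makes the beam stiffer at the larger, initial deflection, so the real force drop would exceed 75%. Viscoelastic lag works in the same direction, because a beam that is still recovering makes us overestimate the remaining force.

As for measurement, the final deflections are 125–200 nm, so 20 nm of tracking error contributes about three to four percentage points per cell, against a margin of 25. Red light avoids the blue-light inactivation and phototoxicity of blebbistatin, and the steady controls argue against relaxation caused by solvent or imaging.

We should therefore expect a real force reduction of about 75%, possibly somewhat more. There is very little risk that these effects conceal a reduction of less than half, so with that result we should adopt the dose and proceed as planned.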